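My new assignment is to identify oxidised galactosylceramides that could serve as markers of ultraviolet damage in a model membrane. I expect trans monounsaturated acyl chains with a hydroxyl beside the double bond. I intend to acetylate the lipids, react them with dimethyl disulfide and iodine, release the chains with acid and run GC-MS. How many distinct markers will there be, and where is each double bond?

A quick reading could list one marker as two, or misplace its double bond. Given four days at room temperature, some trans allylic acetates form mainly two isomeric mono(methylthio) thioethers instead of the bis adduct. Thioethers also predominate from certain cerebrosides after hydrolysis. Skipping acetylation is no safe escape, since acetonitrile/HCl destroys the normal adduct of at least one allylic alcohol.

Thioethers identify just the three-carbon allylic unit. I will hydrogenate a separate portion, find which end of that unit carries oxygen, and assign the double bond to the other two carbons.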